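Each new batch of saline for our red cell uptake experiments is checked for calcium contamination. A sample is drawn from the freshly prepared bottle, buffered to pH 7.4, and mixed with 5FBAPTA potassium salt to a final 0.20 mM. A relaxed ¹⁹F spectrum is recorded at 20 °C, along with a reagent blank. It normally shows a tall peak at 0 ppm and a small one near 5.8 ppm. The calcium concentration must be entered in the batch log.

Adding an allowance for unseen bound chelator would exaggerate the contamination and could fail a good batch. Signal goes missing in loaded red cells, where protein appears to bind about a third of the calcium complex. Those cells are washed, lysed and read at 37 °C, with the broad 7.3 ppm peak included as bound. Saline from a fresh bottle contains no protein, so use the plain calculation.

1. Keep the 20 °C spectrum, because warming has no protein-associated signal to reveal.
2. Measure area F at 0 ppm and area B near 5.8 ppm. Together they represent the whole chelator pool.
3. Calculate calcium as 0.20 mM × B/(F + B). The excess chelator binds virtually all of it.
4. Deduct the reagent blank, since the indicator and buffer may contribute traces of calcium.
5. Multiply by the final tube volume divided by the saline volume, so that the figure describes the undiluted batch.
6. Log the value and compare it with the limit for the planned experiment before releasing the bottle.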